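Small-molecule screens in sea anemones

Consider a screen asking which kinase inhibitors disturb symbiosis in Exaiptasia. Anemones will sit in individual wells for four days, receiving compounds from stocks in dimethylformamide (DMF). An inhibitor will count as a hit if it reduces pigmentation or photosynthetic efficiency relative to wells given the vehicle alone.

Normal pigmentation and photosynthesis do not prove a vehicle inert. In the coral *Montipora digitata*, one clone at minimum ejects mesenterial filaments in DMF, probably below the standard 100 µL/L ceiling, although both readouts appear unaffected over 96 h at 15 times that level. Whether anemones react similarly needs checking. Omit solvent where compounds allow. Otherwise, compare six separately housed animals in minimal DMF with six in seawater, scoring extruded filaments or acontia blind at 96 h. Run this comparison before the screen, and reduce or remove DMF if it clearly increases extrusion.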